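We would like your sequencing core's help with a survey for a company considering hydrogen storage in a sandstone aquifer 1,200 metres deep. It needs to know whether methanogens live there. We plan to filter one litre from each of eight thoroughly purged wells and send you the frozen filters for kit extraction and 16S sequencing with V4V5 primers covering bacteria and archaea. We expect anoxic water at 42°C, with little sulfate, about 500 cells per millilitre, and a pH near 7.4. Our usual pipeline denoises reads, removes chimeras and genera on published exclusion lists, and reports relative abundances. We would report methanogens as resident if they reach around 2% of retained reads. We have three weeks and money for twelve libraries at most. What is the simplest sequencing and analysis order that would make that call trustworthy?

We should start with how little DNA we will have. Each filter catches at most 500 × 1,000 = 500,000 cells. At roughly 3 femtograms each, that is 500,000 × 3 = 1.5 million femtograms, or 1.5 nanograms, before extraction losses. Background DNA could compete seriously, and extra PCR cycles would amplify it too.

Would the exclusion lists protect us? Methanogens are unusual reagent contaminants, which helps, but lists cannot reveal carryover from equipment or other samples. They also contain genera that can inhabit aquifers, so more cleaning could make our percentage less truthful. If we discard 80% of reads, a methanogen at 0.4% becomes 0.4 / 0.2 = 2% without any new evidence.

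Could the habitat settle it? Anoxic, low-sulfate water at 42°C suits methanogens, but only makes them plausible. Thorough purging largely answers the worry about stagnant well water, and our primers cover archaea. Poor recovery could still hide them, and a population below 2% could grow once hydrogen arrives.

So we would order twelve libraries in one batch: eight wells, two field blanks of DNA-free water taken through filtration, one extraction blank, and one dilute whole-cell standard containing a distinguishable archaeon. The standard tests recovery and reveals leakage between samples. We would denoise, remove chimeras, and judge contaminants against our own blanks, dropping both the exclusion lists and the 2% cutoff.

We would call methanogens resident where their sequence variants recur in at least two wells, well above any leakage, and are absent or negligible in the blanks. A single-well finding would be provisional.

We can reasonably expect to find them, and be fairly confident in a positive call made this way. Our one caution to the company is that DNA does not establish activity, and failure to detect them does not establish absence.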